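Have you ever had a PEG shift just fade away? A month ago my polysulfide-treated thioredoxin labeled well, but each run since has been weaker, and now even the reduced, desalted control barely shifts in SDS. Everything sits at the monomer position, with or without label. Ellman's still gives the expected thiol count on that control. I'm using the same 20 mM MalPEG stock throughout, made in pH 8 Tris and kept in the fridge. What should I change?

Replace the MalPEG stock, which has almost certainly hydrolyzed. Maleimides lose their thiol reactivity over hours to days at pH 8, and refrigeration only slows that. The amine in Tris can also consume them. Your control has free thiols by Ellman's and fails even in SDS, which argues against oxidation or buried cysteines.

Dissolve fresh powder immediately before use, or make a 20 mM stock in anhydrous DMSO, warming gently if needed, and freeze single-use aliquots. Label with 1 to 2 mM in phosphate or HEPES at pH 7.0, with 1 mM EDTA and 1% SDS, for 30 minutes at room temperature.

Before using more treated samples, compare old and fresh reagent on your reduced, desalted control. A shift with only the fresh solution settles it. If both fail, the powder may have taken up moisture. Check by mixing a twofold excess with 100 µM cysteine for ten minutes, then adding Ellman's reagent. Active MalPEG should remove essentially all the signal. If it doesn't, buy a new bottle, store it desiccated at −20 °C, and let it reach room temperature before opening.

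Repeat any runs from this month that you meant to quantify, using freshly treated thioredoxin, because the weaker shifts can't be read as changes in modification.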